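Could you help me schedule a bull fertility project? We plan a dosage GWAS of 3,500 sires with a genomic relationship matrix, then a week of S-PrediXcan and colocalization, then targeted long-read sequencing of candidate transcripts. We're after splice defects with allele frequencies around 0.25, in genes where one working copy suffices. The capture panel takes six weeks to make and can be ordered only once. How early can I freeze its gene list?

Relatedness among sires is the usual reason to distrust an early list, but your relationship matrix already deals with that.

What affects your date is that the outcome is buffered against a partial loss, while the test assumes damage in proportion to loss. In any buffered system, intermediate cases look healthy, and a linear fit understates the evidence from the few that fail completely.

Your heterozygotes may missplice a good share of their transcripts and still breed normally. At a frequency of 0.25, theory leaves the dosage scan about 40% of the available chi-square signal. A panel frozen on that basis could omit entire loci, with no second order to rescue them.

Make room for two more scans, because S-PrediXcan and colocalization should receive recessive statistics at loci that behave this way. You needn't schedule any retraining. The dosage weights describe the splicing, and combining them with recessive fertility evidence is a serviceable approximation, though its calibration is untested.

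Run 1/0/0 and 0/0/1 alongside the planned scan. Merge these two by taking the better P value per variant, with signs reversed for 1/0/0. Wherever they outperform dosage, use the merged, unthresholded results in both analyses. Allow a few more days to look for background inflation and to condition each peak on its best colocalized variant. Freeze the list once you have significant genes with PP.H4 above 0.8, at peaks that vanish on conditioning.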